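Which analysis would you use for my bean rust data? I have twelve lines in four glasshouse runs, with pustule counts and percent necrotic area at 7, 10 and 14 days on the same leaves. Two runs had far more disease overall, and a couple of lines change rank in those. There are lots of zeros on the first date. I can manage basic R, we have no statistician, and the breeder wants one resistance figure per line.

I would reduce each leaf's pustule counts to the area under the disease progress curve, which handles the repeated measurements and most of the early zeros. Calculate `audpc = 1.5*d7 + 3.5*d10 + 2*d14`, then average the leaves within each plant.

With run as a factor, fit this using lme4:

`m <- lmer(log(audpc + 1) ~ line + run + (1|line:run), data = plants)`

Give the breeder the back-transformed means and confidence intervals from `emmeans::emmeans(m, "line", type = "response")`, where lower means more resistant. The log scale and run term allow for the heavier runs, while the interaction builds inconsistency into the intervals. Check the residuals, plot lines by run, and flag any that slip under heavy disease.

Keep day 14 necrosis separate, because it can reflect either a resistant reaction or disease damage.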